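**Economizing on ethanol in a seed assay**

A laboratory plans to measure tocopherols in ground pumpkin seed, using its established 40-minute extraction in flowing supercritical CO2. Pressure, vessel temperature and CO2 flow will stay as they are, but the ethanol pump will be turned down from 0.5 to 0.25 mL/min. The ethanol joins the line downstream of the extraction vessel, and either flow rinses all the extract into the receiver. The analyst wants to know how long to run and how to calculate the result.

A hasty reading would call this a weaker extraction and predict a loss of yield, leading to longer runs or a correction that the samples do not need.

That concern belongs to methods in which the modifier passes through the plant material. There, less ethanol or a cooler vessel can lower the level at which yield plateaus, and extra time cannot be relied on to restore it. Results differ between laboratories, so such changes are judged from the weaker condition's own cumulative curve. Limited release from the matrix and very slow diffusion are both possible explanations.

Both of those processes, however, take place inside the sample bed. In this instrument the ethanol meets the extract only after it has left the bed. The seed is exposed to the same CO2, at the same pressure, temperature and flow, for the same time. Its extraction curve is therefore unchanged, and since all the extract reaches the receiver, so is the recovered mass.

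The ordinary procedure applies.

1. Weigh the ground seed and pack the vessel as the established method directs.
2. Set the usual pressure, temperature and CO2 flow, with the ethanol pump at 0.25 mL/min.
3. Collect in one receiver for 40 minutes. The pump delivers 10 mL of ethanol instead of 20 mL.
4. Transfer the extract to the usual volumetric flask and make it up to the mark with the assay diluent.
5. Determine the tocopherol concentration with the routine calibrated chromatographic assay.
6. Calculate the yield as C × V/m, where C is the concentration, V is the final solution volume and m is the seed mass. With C in micrograms per millilitre, V in millilitres and m in grams, the answer is in micrograms per gram.

The laboratory should adopt the lower ethanol flow, keep the 40-minute run, and report the values alongside its earlier ones without adjustment.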